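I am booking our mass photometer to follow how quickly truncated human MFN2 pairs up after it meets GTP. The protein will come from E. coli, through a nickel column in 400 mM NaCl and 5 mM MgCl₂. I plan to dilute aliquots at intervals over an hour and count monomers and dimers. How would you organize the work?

Begin by changing the purification. Yours delivers mostly dimer, with bacterial nucleotide already bound, so much of the assembly would precede time zero. Raise NaCl to 1 M from lysis through nickel elution, and dialyze overnight into 800 mM NaCl. Magnesium should first appear in the gel-filtration buffer, at 5 mM with 150 mM salt. The photometer cannot tell an empty monomer from a GDP-bound one, so check a denatured sample for nucleotide by HPLC. Once the stock is both empty and monomeric, add GTP and start the clock.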